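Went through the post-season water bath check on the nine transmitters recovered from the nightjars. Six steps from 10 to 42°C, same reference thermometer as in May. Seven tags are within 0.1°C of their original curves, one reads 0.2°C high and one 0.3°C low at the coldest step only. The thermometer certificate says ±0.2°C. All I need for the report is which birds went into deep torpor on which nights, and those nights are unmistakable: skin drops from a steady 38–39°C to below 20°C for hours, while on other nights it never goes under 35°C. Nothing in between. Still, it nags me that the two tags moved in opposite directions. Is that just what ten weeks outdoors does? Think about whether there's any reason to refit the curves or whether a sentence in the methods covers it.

There's no reason to refit, and a sentence in the methods covers it. The worst discrepancy is 0.3°C, while the two kinds of night are separated by more than 15°C, so no bird or night could change category.

The opposite directions needn't bother me either. Each tag has its own sensor and battery, so small shifts after ten weeks outdoors can go either way. Differences this size are also comparable to the thermometer's stated accuracy and ordinary bath repeatability, so they may not be drift at all. With seven tags within 0.1°C, there's no sign of a shared problem.

That leaves two small jobs:

1. I'll keep the May curves, file the post-season readings with them, and list deep torpor by bird and night, defined as skin temperature below 20°C.
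2. In the methods I'll write, "Nine recovered transmitters were rechecked after the season at six temperatures from 10 to 42°C against the original reference thermometer (±0.2°C); all were within 0.3°C of their pre-deployment calibrations, which were therefore retained."

Then I can get on with the report.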